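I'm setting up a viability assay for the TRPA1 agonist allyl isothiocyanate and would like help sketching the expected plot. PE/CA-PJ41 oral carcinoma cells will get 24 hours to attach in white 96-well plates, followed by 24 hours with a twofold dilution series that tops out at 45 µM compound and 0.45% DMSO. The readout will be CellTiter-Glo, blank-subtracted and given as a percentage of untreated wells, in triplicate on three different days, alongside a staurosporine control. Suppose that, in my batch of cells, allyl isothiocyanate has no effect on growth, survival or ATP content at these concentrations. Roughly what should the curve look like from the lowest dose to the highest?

Let's put concentration on a logarithmic x-axis, rising through 2.8, 5.6, 11.25 and 22.5 to 45 µM, and percentage of untreated signal on the y-axis. CellTiter-Glo reports ATP, and we are assuming that the compound changes neither cell number nor ATP content. Any slope would therefore have to come from something else in the wells.

The first candidate is DMSO, since we are normalising to untreated cells. If it is diluted along with the compound, we have 0.45% at the top, about 0.23% at the next dose and very little below that. To draw a convincing downward curve, it would need to remove perhaps 15 to 20% of the signal. Established carcinoma lines generally tolerate less than 0.5% for 24 hours well, and clear losses usually need around 1 to 2% or more. As a rough estimate, we might lose zero to a few percent at the top dose, which is within ordinary scatter. A 0.45% DMSO well would confirm that cheaply, but we have no good reason to sketch a decline.

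We might also wonder whether an electrophile such as allyl isothiocyanate could inhibit the luciferase. It would have to survive a day of evaporation and reaction with medium and cellular thiols, then act within minutes after dilution into the detection reagent. Starting from only 45 µM, a visible effect is unlikely.

So we draw an essentially flat line at about 100% from the lowest dose to the highest, with means scattered roughly between 90 and 110%. There is no sigmoid and no IC50 to fit, so we would report no loss of viability up to 45 µM. Staurosporine, at an effective dose, should sit well below that line, showing that the assay can detect a loss.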